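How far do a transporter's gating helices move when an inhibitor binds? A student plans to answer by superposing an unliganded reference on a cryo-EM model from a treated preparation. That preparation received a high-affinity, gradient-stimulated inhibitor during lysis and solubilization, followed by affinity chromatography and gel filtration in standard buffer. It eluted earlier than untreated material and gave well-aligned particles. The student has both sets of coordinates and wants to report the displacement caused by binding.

The measured displacement represents binding only if the imaged particles hold drug. Let f be the fraction loaded during extraction, k the dissociation rate constant in detergent, and t the time spent without drug. Neglecting rebinding,

final occupancy = f × exp(−kt).

Assays in energized membranes determine neither f nor k. Occupancy can therefore approach zero even for a supposedly irreversible inhibitor, and an empty map cannot tell us which term was responsible. The student might be subtracting one empty structure from another.

Dosing purified protein removes the dependence on that history. At equilibrium,

occupancy = L / (L + Kd),

where L is free drug and Kd applies in detergent. Binding can proceed without a gradient, though perhaps slowly. The procedure follows from this.

1. Make L large and allow time. Begin with 100 µM inhibitor, in molar excess over purified transporter, for two hours on ice. These values are not known minima.
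2. Keep the subsequent kt small. Tight binders may tolerate one drug-free sizing column and concentration. For weak ligands, make t zero by freezing directly after an hour on ice at 1–10 mM.
3. Treat elution as separate information, because it reports particle size. Compare extractions with and without drug, then identify the larger species through color, gels and a host-proteome mass spectrometry search. Host complex capture can shift a peak without occupancy or oligomerization.
4. Since mass aids alignment, consider keeping a homogeneous complex, using early drug to recruit it and late drug to load it.
5. Compare maps made with and without late dosing. Fit the early-only map from an empty resting model, and require density before adding ligand.
6. Exclude movement caused by a partner by consulting partner-free structures, and probe the association with colocalization and co-immunoprecipitation.

Only then measure the displacement. Support comes from a single truncated transporter within a host complex, and findings from other labs are inconsistent, so use step 5 to establish how this protein behaves.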